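Can a model fit beautifully and still mislead? Microbiologists estimate how strongly nitrogen conversions favour one oxygen isotope. That preference should be constant, yet it can shift with the water's isotope label, probably by soaking up unmodelled oxygen exchange.

Chemists fit neutron scattering from oil-water interfaces as a single blurred step. With sugar surfactants the interface comes out too smooth, probably because a layer was omitted. Fix the wrong shape, and the free numbers compensate.

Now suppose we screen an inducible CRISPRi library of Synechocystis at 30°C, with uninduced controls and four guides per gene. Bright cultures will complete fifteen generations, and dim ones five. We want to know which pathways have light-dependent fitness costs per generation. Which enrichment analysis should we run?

Our fixed shape is a straight line between generations and log depletion. Our free number, like the preference or the smoothness, is the light effect. If strongly depleted guides level off, ribosomal genes could emerge as a dim-light pathway. If knockdown lags, the error reverses. Any enrichment test would inherit it.

So first plot bright against dim log2 fold changes. Is the trend straight, with slope three? If not, don't divide. Estimate each strain's doublings, which are culture generations plus its log2 fold change. Align them across induced samples with cyclic LOESS, turn them back into counts, and test interactions. Run your enrichment once those interactions centre on zero at every depletion level.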